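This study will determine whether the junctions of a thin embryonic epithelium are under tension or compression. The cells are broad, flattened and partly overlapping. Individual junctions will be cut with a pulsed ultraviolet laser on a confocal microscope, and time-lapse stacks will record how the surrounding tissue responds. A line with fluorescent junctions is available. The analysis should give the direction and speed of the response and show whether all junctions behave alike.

The natural first attempt is to aim by the junction signal and call every outward response tension. However, nuclei in such tissues often extend beneath junctions. In the Drosophila amnioserosa, hitting them is associated with outward movement where the usual response is inward, which can suggest a tensed population that does not exist. We will therefore proceed as follows.

1. We will label nuclei in a second colour and measure the reach of laser damage in pilot cuts.
2. Immediately before each shot, we will image from the junctions down through the nuclei and choose a site beyond that reach from every nucleus, including those of adjacent cells. This is the main safeguard.
3. We will reimage afterwards. A scorer unaware of the movement will identify nuclear hits, which will be reported separately.
4. Particle image velocimetry will compare 3 µm projections from one second before and five seconds after cutting. We will start with 3 µm interrogation and 6 µm search windows and drop the smallest tenth of vectors.
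5. For vector v at position p and a cut at c, we will compute cos θ = v·(c−p)/(|v||c−p|). Positive values are inward. Speeds and the inward fraction will be given per embryo.
6. Over the same interval, uncut tissue should barely move and a tissue known to be tensed should recoil outward.
7. We will tabulate direction against nuclear hits, because the association comes from one tissue and its mechanism is unknown. Local tension will be considered only if outward responses remain when nuclei are spared.

Inward movement also needs care. Ablated cells can lose their microtubules within a minute, letting neighbours push in, and a five-second measurement does not exclude leakage or wound contraction. To support compression, we will compare straight, curved and tricellular junctions and look for bulging in live cross sections.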